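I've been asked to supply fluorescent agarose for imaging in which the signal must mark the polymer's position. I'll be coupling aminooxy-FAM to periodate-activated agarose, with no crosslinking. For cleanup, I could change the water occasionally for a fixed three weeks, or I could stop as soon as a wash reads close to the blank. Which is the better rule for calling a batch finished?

I need to measure mobility in the recast gel, because neither rule does. Unbound FAM can survive weeks of this washing, for unknown reasons, and a nearly blank wash may just mean slow release.

I'll use fluorescence recovery after photobleaching on a 1.5% gel under working medium. That means three 10 µm spots, about 100 µm above the glass, followed for 500 seconds apiece, with one extended for up to two hours. My spots should bleach well and stay dark, while a free-dye-spiked gel recovers at the same settings.

Any wash that passes would do, but solvents are my best starting point. Per 150 mg, I'll rinse with about 100 mL water, 150 mL acetone and 5 mL DMSO, then dissolve for 90 minutes in 20 mL DMSO. Next come acetone precipitation, a rinse with about 100 mL acetone and a night in 200 mL acetone. After final rinses with 50 mL water and 100 mL acetone, it air-dries in the dark for two days.

I'll hand it over only once it passes.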